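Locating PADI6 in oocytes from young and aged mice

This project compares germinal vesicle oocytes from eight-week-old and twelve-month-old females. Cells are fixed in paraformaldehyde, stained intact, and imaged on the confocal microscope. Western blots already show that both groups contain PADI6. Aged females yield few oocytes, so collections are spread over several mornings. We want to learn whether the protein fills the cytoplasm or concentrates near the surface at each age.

Time between fixation and staining can change where PADI6 appears to be. Overnight storage or overnight antibody incubation can create a cortical ring, which could pass for an age difference.

1. Process each collection that day, because saving cells for one batch introduces the delay.
2. Fix for 30 minutes in 4% paraformaldehyde, rinse, and treat for 30 minutes with 0.5% Triton X-100 to admit antibody.
3. Block only through three five-minute washes in PBS with 1% BSA and 0.5% normal serum, to avoid waiting.
4. Give primary one hour at room temperature. This reaches the center, whereas prolonging it for penetration costs interior signal.
5. Wash, add secondary for an hour, wash, and mount. Any overnight pause belongs after the primary, in buffer at 4 °C, when the pattern holds.
6. Record the cortex-to-interior ratio of mean intensities from unsaturated midplane images, masking the nucleus. Even distribution gives about one.
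7. Hold spare young oocytes overnight before staining to see whether their ratio rises, since supporting data are sparse and other groups' findings vary.
8. Confirm cortical enrichment in cryosections, which expose the interior directly.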